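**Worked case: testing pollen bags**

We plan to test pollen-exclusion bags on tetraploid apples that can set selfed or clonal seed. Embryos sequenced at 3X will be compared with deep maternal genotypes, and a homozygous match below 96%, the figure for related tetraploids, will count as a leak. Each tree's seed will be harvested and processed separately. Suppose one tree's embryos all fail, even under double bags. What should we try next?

Seed mixed up between trees is the obvious fear, but separate handling makes that unlikely.

Notice instead that a limit obtained from some individuals is condemning everything from another. Whenever a group has an unusual baseline, a fixed limit can fail its valid members together. In skin imaging, one class of mast cell is much dimmer than cultures would suggest, for no known reason, so imported settings can undercount it. Here the overlooked class would be selfed and clonal embryos. Their background errors would be read as foreign pollen, and sound bags would be blamed.

Some apple genotypes produce that many mismatches against their own DNA, although relatives with the same ploidy, coverage and kit do not. This too is unexplained. Before changing bags, make one to three new libraries from this mother, sequence them at 3X and score them as though they were embryos. If they score as low as her embryos, there is no evidence of leakage. Recalibrate her cutoff on those replicates, and investigate only embryos that still fall below it.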